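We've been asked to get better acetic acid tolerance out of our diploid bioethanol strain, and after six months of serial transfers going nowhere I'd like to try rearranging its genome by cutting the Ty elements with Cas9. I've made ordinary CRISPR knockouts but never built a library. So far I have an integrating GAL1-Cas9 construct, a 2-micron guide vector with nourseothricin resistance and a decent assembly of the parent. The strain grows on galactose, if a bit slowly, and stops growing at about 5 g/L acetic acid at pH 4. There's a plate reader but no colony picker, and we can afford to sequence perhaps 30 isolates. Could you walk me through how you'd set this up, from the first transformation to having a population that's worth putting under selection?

I'd build a stable Cas9 strain, add the guide separately, and make the library with a short galactose pulse. In a diploid, expect a few changes per clone. Days of induction can kill nearly everything without adding many more, probably because the cutting itself removes a single Cas9 copy, through loss of heterozygosity or chromosome loss, and those cells survive and stop changing. The cells generate the diversity, so you only need a few good transformants.

First, search your assembly for Ty1 guides and pick two or three with different numbers of matches, from about ten to several dozen, spread across chromosomes. Integrate Cas9, confirm it by PCR, then transform in each guide and an empty vector. Recover for three to four hours in YPD before plating on 100 µg/mL nourseothricin. Keep everything on glucose to repress cutting, and freeze three transformants each.

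For the pilot, grow overnight in YP with 2% raffinose and nourseothricin, dilute to OD 0.2 and add 2% galactose. Plate counted cells on YPD at 0, 2, 4 and 8 hours. Two to four hours is probably enough, though your strain may induce slowly. High survival relative to the empty vector is fine. Run ten to twelve survivors of mixed colony sizes on a pulsed-field gel if you can, or spend four sequencing slots on long reads. Cure their guide plasmid first, since glucose repression is leaky. If there's little rearrangement, check Cas9 expression and try another guide.

Then induce three independent 50 mL cultures for the shortest time that works, aiming for at least a million survivors each. Wash, recover in YPD without antibiotic for four to six hours, and freeze several aliquots. Longer outgrowth lets undamaged cells take over. I'd call a pool ready if roughly a quarter or more of its survivors are rearranged.

Select the pools in bulk, so you won't need a picker. Start at 4, 5 and 6 g/L acetic acid, adjusting to pH 4 after adding the acid, with the empty vector population alongside. Save most of your sequencing for winners that have lost the guide plasmid and still beat the parent in the plate reader after growth without acid, which excludes temporary adaptation. Keep any that have also lost Cas9, as they can still be rearranged.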